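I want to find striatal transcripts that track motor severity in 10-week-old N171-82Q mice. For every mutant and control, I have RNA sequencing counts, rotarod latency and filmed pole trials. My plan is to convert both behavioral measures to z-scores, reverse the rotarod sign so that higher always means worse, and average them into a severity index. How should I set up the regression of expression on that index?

Check the index before fitting anything, since every gene's coefficient depends on it. It assumes that long pole times mean worse disease. At 6 to 10 weeks, however, N171-82Q mice can reach the bottom sooner than controls despite rotarod impairment, a pattern BACHD mice can show from 2 to 12 months. Your two components could cancel, making affected animals look normal.

Plot each component by genotype and sex, and test for differences in either direction. Published directions vary, so your own films must settle this. Score starting delay, turning time, total time, slides and falls, and see whether short times accompany errors or early rotarod falls.

If they do, remove pole time from the index. Use reversed rotarod latency as the severity measure, with the proportion of trials containing a slide or fall as a second predictor in a separate model. Within mutants, fit expression against severity, sex and batch, and control the false discovery rate.

Reassess the sign for any older cohort, because males of this line may be slower than controls by 14 weeks.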